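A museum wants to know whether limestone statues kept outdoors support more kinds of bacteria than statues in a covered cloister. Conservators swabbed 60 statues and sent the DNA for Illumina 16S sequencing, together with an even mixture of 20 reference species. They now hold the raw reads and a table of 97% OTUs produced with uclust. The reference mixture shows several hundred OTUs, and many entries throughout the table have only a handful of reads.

A species at fraction p of a library with D reads contributes roughly p × D reads. In the mixture, p is about 0.05. On stone, it may be 0.0001 or less. Chimeras and sequencing errors also occur at low frequencies. Abundance therefore separates real from false OTUs fairly well in the mixture, but poorly on stone. Raising a cutoff until the mixture shows 20 can erase real inhabitants without any warning from the control.

It follows that filtering should be mild and artefacts tackled upstream. Remove PhiX and other non-16S reads before clustering and chimera checking. Discard OTUs with just one or two reads overall, then provisionally those below 0.00005 × total reads.

For N equally deep libraries, that threshold is 0.00005 × N × D. An OTU unique to one of 60 statues thus needs 0.3% of that statue's reads. So, with locations masked, count the surviving OTUs in every library at several higher and lower cutoffs. Keep the default unless it removes credible OTUs abundant on a few statues, in which case lower it.

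Because the mixture's sequences are known, it can reveal where extras originate. Verify its members, then align segments of the extras to the references. Patchworks indicate chimeras, and matches to statue libraries suggest contamination. If a several-fold excess persists, follow up contamination and switch pipeline for all samples. Uclust can leave hundreds of false OTUs where UPARSE, mothur or denoisers usually leave far fewer.

Reads leaking from an abundant OTU pass any whole-table threshold, so estimate leakage from foreign reads in the mixture and be wary of trace detections.

Finally, observed richness grows with D, so rarefy to equal depth and see whether the location difference survives across cutoffs. Compare only samples sharing primers, platform and processing. The default is conventional and true richness is unknown, but resequencing the mixture and replicate extracts will show how stable the counts are.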